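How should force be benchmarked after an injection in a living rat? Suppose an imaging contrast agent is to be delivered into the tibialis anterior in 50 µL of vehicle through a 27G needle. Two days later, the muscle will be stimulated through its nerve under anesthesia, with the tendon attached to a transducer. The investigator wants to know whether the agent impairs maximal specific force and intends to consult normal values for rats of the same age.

Normal values cannot separate an effect of the agent from an effect of delivering it. In isolated rat extensor digitorum longus tested within minutes, two lengthwise 30G passes lower maximal specific force by about 30% without any fluid. That loss is not established for another muscle, a larger needle and volume, or a living animal given time to recover. Find the appropriate baseline with a small pilot.

1. Inject vehicle into one tibialis anterior in each of four or five rats. Use exactly the needle, path, volume and handling intended for the contrast agent.

2. Leave the opposite muscle uninjected, and test both sides after the planned two days. Alternate which side goes first, and keep muscle temperature consistent.

3. Set optimal length and increase stimulation frequency until force reaches its plateau, covering 100–200 Hz. Do not settle for a normal twitch, since the deficit in isolated muscle can be missed at low frequencies.

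4. Calculate physiological cross-sectional area the same way on both sides, and divide maximal force by it.

5. Divide the injected value by the uninjected value for each rat. Examine the individual ratios and their mean to see whether the injected side is consistently weaker.

Whichever way the pilot comes out, assess the contrast agent against identically injected vehicle. Any cost of delivery then falls on both groups. The pilot tells you what force to expect from those controls and whether further groups are useful.

If the two sides match, proceed with ordinary vehicle controls and your normal planning values. If the injected side is weaker, multiply those values by your measured ratio, and include time-matched untreated and needle-only groups to separate the cost of the procedure from that of the 50 µL.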